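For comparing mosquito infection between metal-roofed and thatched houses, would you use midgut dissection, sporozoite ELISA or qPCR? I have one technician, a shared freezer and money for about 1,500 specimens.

I'd use sporozoite ELISA on heads and thoraces. It measures the stage that transmits, costs little per specimen, and lets one technician batch the work. Store females individually over silica gel, saving the freezer for reagents and homogenates.

Run the P. falciparum circumsporozoite assay, adding P. vivax if it occurs locally, with a positive control and about seven uninfected mosquitoes per plate. Retest positives after heating an aliquot at 100 °C for ten minutes to remove false positives. Keep legs for species identification.

The alternatives suit different circumstances:

- Choose qPCR if it already runs locally and you can afford the extractions. It is more sensitive, but detects other parasite stages too.
- Choose midgut dissection only if you need oocyst counts, since it requires fresh mosquitoes and ties up your technician daily. Oocysts could also overstate infectiousness under hot roofs, because falciparum infections in Anopheles gambiae often fail to reach the glands at a constant 30 °C. The effect of fluctuating house temperatures is less certain, so measure sporozoites directly.

Your main limit is statistical power. At a 3% sporozoite rate, 750 mosquitoes per roof type gives about 22 positives each, enough to detect only about a doubling. Sample many houses, pair roof types within villages on the same nights, record eaves and bed nets, and allow for clustering by house.

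Count every mosquito caught, even those you don't test. Mosquitoes move between houses, so roof type may affect numbers more than infection rate, and multiplying the two gives you infectious mosquitoes per trap night.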